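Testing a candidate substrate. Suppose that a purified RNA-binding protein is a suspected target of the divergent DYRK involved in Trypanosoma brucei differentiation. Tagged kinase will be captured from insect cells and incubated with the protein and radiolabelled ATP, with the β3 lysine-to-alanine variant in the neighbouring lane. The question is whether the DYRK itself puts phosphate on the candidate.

Select the negative control by its measured activity. Run wild type, the variant and a mock purification on a generic substrate, using blot-matched enzyme amounts and the ATP concentration intended for the candidate. Stop the reactions while product is still accumulating linearly.

A variant close to mock, with wild type well above both, needs no replacement. One clearly above mock should be prepared again and compared with catalytic-aspartate and activation-loop mutants. High readings throughout that panel call for a cleaner purification.

The reason is that the conventional substitution leaves preparations of this kinase about half active on a generic substrate. Its effect on native targets is unknown, but a strong band in the control lane could lead you to dismiss a real substrate. Behaviour in parasites is equally misleading. The lysine variant dominantly weakens growth arrest about as much as gene deletion does, whereas several far less active variants have no dominant effect.

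Several other point mutations reduce activity to around a tenth or less. Test the RNA-binding protein against a well-expressed one that approaches mock in your hands, regardless of its dominance.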